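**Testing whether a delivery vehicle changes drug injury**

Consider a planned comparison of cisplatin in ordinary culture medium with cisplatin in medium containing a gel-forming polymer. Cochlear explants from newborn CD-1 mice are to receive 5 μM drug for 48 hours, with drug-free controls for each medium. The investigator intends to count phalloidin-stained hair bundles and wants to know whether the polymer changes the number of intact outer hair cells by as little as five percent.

A hair bundle can be present where no cell body is detectable. In newborn CD-1 explants under this cisplatin regimen, that describes somewhat less than a tenth of outer hair cells. Bundle counts therefore overstate intact cells by enough to matter in a five percent comparison.

The remedy is to require both structures. Fix and permeabilize the tissue, and reveal bodies with rabbit anti-myosin VIIa (1:1000) followed by Alexa Fluor 488 anti-rabbit antibody (1:500). Reveal bundles with TRITC phalloidin (1:1000), and add a nuclear dye. Focus through equal lengths at matched cochlear positions, counting only bundles with attached bodies. Use this criterion in all four groups, since the polymer groups cannot be assumed to share the ordinary rate.

A student might ask, "Is that guaranteed to give the true number of survivors?" It is not. It removes bundles without visible bodies, but a living body that had stopped staining would be missed. If a healthy nucleus lies beneath such a bundle, above the supporting cell layer, try a second body marker before scoring a loss. Then judge the polymer by the number of cells with both structures.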